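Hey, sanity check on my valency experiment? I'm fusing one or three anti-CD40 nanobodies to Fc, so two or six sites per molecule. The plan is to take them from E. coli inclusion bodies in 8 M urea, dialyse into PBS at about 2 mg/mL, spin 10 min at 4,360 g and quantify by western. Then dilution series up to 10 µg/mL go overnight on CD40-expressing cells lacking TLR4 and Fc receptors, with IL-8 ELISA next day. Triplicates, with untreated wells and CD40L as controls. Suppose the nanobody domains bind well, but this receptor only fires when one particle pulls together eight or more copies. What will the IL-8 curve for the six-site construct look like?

A correctly assembled six-site molecule cannot gather eight receptors, so the predicted curve is flat only if that is the largest species reaching the cells.

The protein starts as unfolded chains in urea. Dialysis straight into PBS at 2 mg/mL, without controlled disulfide formation, strongly favours aggregation of a multidomain Fc fusion. Nanobody domains refold readily, so they can remain active on particles joined through misfolded Fc or scrambled disulfides. The 4,360 g spin removes coarse precipitate but leaves soluble oligomers and small aggregates. The western then counts these as ordinary product, and they enter the wells.

Just two joined molecules carry up to twelve sites. The top dose is roughly 70 nM, so even a few percent of aggregate supplies around a nanomolar concentration of highly avid particles, and this preparation probably contains much more. Removing TLR4 and Fc receptors does nothing to prevent that clustering.

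IL-8 will most likely rise with dose, perhaps reaching a plateau, because of aggregates, falsely suggesting that six sites suffice. The two-site preparation may also signal. Both constructs should be purified by size exclusion, preferably after mammalian secretion, and the verified Fc-dimer peak tested promptly. That fraction should stay near baseline, with activity confined to earlier-eluting material.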